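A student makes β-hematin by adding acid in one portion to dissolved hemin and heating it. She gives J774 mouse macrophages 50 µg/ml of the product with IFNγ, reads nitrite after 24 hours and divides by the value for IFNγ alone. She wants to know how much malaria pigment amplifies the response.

At fixed mass, crystal number scales as 1/size³ and area per crystal as size², so total surface scales as 1/size. Abrupt acidification favors aggregated nanocrystals, whose extra surface probably explains a roughly threefold boost against twofold for parasite-sized crystals, at least in one mouse line. Tenfold smaller thus falls far short of tenfold stronger, ruling out correction by area. Instead, acidify slowly with stirring and verify 0.8–1.0 µm crystals by electron microscopy. Then compare with natural pigment at equal heme, since limited evidence suggests it can surpass unsized acid-precipitated material.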